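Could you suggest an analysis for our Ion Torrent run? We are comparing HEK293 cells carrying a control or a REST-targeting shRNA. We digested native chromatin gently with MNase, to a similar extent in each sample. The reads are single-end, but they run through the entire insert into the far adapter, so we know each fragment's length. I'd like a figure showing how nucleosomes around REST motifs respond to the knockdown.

Split your inserts into two sets first: 162–188 bp for linker-bearing flanking nucleosomes and 122–137 bp for central protection. Exclude 138–161 bp from the flanking curve, 147 bp included. Whatever the sequencer, gentle native digestion can leave almost nucleosome-length DNA at bound REST sites, so a broad selection could make your knockdown appear to remove a nucleosome.

Then proceed as follows.

1. Chart control insert lengths against midpoint distance from the motif, and adjust the long set to clear the central cluster. Do check, because not every lab finds this pattern.
2. Process both samples identically, using 10 bp midpoint bins, smoothing across three, and dividing by each curve's mean to compare positioning.
3. Verify that control short inserts peak where long inserts dip between arrays.
4. Group sites by control central signal and show those groups in both samples.
5. Obtain REST ChIP for both, since surviving arrays don't demonstrate binding. Before labelling the centre, compare H3 ChIP after gentle and stronger digestion. Falling central H3 suggests fragile nucleosomes.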